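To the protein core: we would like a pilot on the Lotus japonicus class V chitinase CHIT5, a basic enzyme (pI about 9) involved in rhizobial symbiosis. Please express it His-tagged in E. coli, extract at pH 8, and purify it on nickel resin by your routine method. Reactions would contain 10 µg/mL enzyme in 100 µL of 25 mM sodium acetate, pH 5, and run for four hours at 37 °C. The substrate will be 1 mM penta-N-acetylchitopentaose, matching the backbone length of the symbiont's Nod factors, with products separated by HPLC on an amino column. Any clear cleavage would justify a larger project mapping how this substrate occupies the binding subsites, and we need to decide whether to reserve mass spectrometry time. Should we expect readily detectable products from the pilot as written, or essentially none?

The main reason to doubt cleavage is the enzyme's symbiotic role. Chitopentaose assays were designed for ordinary chitinases, whereas a legume class V enzyme specialized for Nod factors could depend on their fatty acyl chain for binding. Matching the backbone length would then be insufficient. However, involvement in symbiosis does not establish a lipid requirement, and nothing stated indicates an altered binding cleft. Class V chitinases belong to glycoside hydrolase family 18, whose catalysis uses the substrate's own N-acetyl group, and a fully acetylated pentamer is normally long enough to bind productively. Strict specialization remains a risk, but it is not the likeliest case.

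Moving a secreted plant protein into E. coli removes glycosylation and may hinder disulfide formation. Plant class V chitinases generally have a single catalytic domain without a cysteine-rich binding module, however, so bacterial expression is reasonable. Extraction about one unit below the pI leaves the protein positively charged, and the salt in routine nickel buffers should help keep it soluble. The assay pH of 5 suits plant chitinases, since a basic pI does not imply an alkaline optimum. Although 37 °C is warmer than a root, these enzymes usually tolerate it.

Detection could be limiting because unlabeled chitin oligomers absorb weakly. Assuming a typical mass of 40 kDa, the enzyme is at 0.25 µM. Cleaving a tenth of the substrate would take 400 turnovers per enzyme in four hours, or about 0.03 per second, well below typical chitinase rates. That would give roughly 100 µM each of dimer and trimer, which an amino column resolves and ultraviolet detection near 200 nm should readily show. Even a partly active preparation should suffice. Substrate inhibition or transglycosylation at 1 mM could alter the yield or product pattern, but would be unlikely to hide cleavage.

Readily detectable products, probably mainly chitobiose and chitotriose, are the expected result, with roughly 85% confidence. Run the pilot as written and reserve the mass spectrometry time.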